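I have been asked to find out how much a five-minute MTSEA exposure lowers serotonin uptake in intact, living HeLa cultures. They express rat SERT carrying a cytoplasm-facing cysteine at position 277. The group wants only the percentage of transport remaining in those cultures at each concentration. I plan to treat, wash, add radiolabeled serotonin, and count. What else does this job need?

An inward-facing cysteine makes me think about access. If I were asking whether modified transporter can still bind, poor permeabilization could fool me. With too little digitonin, even 5 mM MTSEA leaves about half the binding because modification is incomplete. That question would call for 25 μg/mL digitonin, a membrane binding assay, and the parent construct.

My job, though, is to measure what happens to transport in living cells. If their membranes keep MTSEA from the cysteine, that is part of the result. Adding that much detergent would nearly abolish uptake and leave me little to measure.

I will therefore use matched intact wells with and without MTSEA, keep the uptake period within its linear range, and subtract counts from fluoxetine-blocked wells. Remaining transport is 100 times treated specific uptake divided by untreated specific uptake. A small or absent effect would be a valid answer, although it would say nothing about how a modified transporter behaves. I am going ahead without detergent and reporting the percentages as intact-cell responses.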